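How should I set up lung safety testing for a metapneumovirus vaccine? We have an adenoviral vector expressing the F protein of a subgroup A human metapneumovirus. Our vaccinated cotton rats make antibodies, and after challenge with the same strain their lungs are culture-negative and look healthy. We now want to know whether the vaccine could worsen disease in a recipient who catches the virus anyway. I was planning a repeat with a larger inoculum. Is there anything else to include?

Clean lungs like yours arise when immunity stops the matched virus early, so they say little about disease during breakthrough. With potent vectored vaccines against the related RSV, nearly any seroconversion protects against matched challenge. Tenfold more inoculum hardly changes that, and tends to increase alveolitis in controls too.

I would make two changes together: challenge with subgroup B at its ordinary inoculum, and vaccinate at the edge of seroconversion. Cross-protection can defeat the strain change alone.

Pilot two- to threefold vaccine dilutions, aiming for about three quarters to develop binding or neutralizing antibodies. Divide the number of seropositive, lung-infected animals you need by their fraction in the pilot to get your group size.

Score those animals separately from seronegative infected and seropositive protected ones. Compare each set with mock-vaccinated, previously infected and formalin-inactivated vaccine controls, confirming that the last show enhancement. Retain a protective-dose group too.

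This approach rests on one RSV vaccine and one B strain, so your pilot must establish whether it transfers. Rodent findings cannot exclude risk in infants.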